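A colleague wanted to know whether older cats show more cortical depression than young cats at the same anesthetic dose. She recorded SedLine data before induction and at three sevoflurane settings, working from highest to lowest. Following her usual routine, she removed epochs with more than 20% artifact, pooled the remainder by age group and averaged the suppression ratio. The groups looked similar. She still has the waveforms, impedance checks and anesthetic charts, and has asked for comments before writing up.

Restore the deleted epochs and examine their waveforms before concluding that age makes no difference. In dogs, SedLine sometimes marks heavily suppressed EEG as artifact although nothing has moved. If it does so in cats, the filter may have removed the deepest periods and hidden a difference between the groups.

The epochs that passed need a look too, since low artifact is compatible with heavy suppression. In dogs, average artifact at the deepest levels tends to be well above the waking value on sevoflurane, but below it on isoflurane and propofol. The difference is unexplained and the evidence is limited, so the behavior in cats has to be established from these files.

1. Put artifact percentage, suppression ratio, muscle activity and raw EEG on one timeline.
2. Write down separately how much movement and suppression you expect in each condition. Expect some artifact awake, almost none with continuous anesthetic EEG, and either much or little during heavy suppression.
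3. Plot artifact against suppression and against muscle activity within each cat.
4. Classify the flagged stretches, which is the step that matters most. A nearly flat trace with little muscle activity and acceptable impedance suggests suppression, so retain it and look up the dose and blood pressure. Strong muscle activity points to movement, and poor impedance points to an electrode.
5. Score the raw trace as 100 × suppressed time / total time, and compare this with the monitor's ratio.
6. See whether artifact fell as continuous EEG returned with the electrodes untouched. That would support suppression as the cause of the flags.
7. Summarize each cat at each setting before averaging, because individuals may differ widely.
8. Report the data lost by setting and age group, and run the comparison with and without exclusion.

The write-up should also say that descending doses confound depth with elapsed time and any hypotension.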